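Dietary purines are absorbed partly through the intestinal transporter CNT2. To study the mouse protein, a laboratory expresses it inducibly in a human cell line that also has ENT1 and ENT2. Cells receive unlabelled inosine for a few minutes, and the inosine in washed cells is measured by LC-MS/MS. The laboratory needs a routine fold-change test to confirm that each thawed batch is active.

The main design decision is how far to block the host transporters. Complete blockade seems safest, but mass spectrometry also detects nucleoside that the cells made themselves, and closing its exits may retain it in the controls. Although this mechanism is unconfirmed, dipyridamole can roughly halve a uridine assay's fold change while increasing its induced signal. Whether inosine behaves similarly must be checked.

Prepare three arms, containing no inhibitor, 50 nM of the ENT1 blocker nitrobenzylthioinosine, or 5 µM dipyridamole. In each, measure induced cells, uninduced cells and inosine-free blanks in triplicate, keeping incubation and cold washes identical. A blank that climbs with inhibitor suggests retention of cellular inosine.

Divide the protein-normalized induced signal by the uninduced signal, and adopt the arm with the widest reproducible ratio. Leave blanks unsubtracted, because removing much of a small denominator magnifies its noise. Derive the pass mark from batches known to work, and reopen the choice of inhibitor if another nucleoside replaces inosine.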